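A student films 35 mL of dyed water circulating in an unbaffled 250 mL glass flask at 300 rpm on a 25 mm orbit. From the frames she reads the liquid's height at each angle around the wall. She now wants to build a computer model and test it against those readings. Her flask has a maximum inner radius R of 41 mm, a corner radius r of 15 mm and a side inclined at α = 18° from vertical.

**How should she draw the wall, and why?**

She should extend the corner arc through 90° + α, here 108°, so that it runs into the cone without changing direction. The two meet at height r(1 + sin α), or 19.6 mm, and radius R − r(1 − cos α), or 40.3 mm.

Stopping at the obvious 90° leaves a crease. A volume or paraboloid estimate makes its submillimetre offset look harmless, yet it can depress the crest and tail by as much as 15 mm or so, probably by disturbing the flow across it. Evidence for that magnitude is limited to one condition, and she can find her own by simulating both shapes.

**How does she obtain a contact line?**

She runs a volume-of-fluid solver with k-ω SST turbulence and 140 µm cells at the wall. She applies a rotating horizontal acceleration of (2πn)²d₀/2, which is 12.3 m/s² for n = 5 per second and d₀ = 0.025 m. She then traces the height of the 0.5 liquid fraction against angle from the centrifugal force, at wall distances from about 0.05 to 1 mm. Nearly level traces belong to the film, so she works inward until the bulk shape stops changing. The roughly 50 µm water film need not be resolved.

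**How does she decide whether to trust it?**

She compares the leading edge, crest and tail one at a time, because overall position can look right despite faulty geometry. A crest up to 3 mm low is normal, and the tail is least certain. However, a sagging tail with a shoulder near 20 mm implicates the junction. Modest changes in contact angle or surface tension will not cure it.

Finally, she integrates viscous and turbulent dissipation and compares the sum with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). She uses SI units, with density ρ, fill volume V, d = 2R and Re = ρnd²/η for viscosity η.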